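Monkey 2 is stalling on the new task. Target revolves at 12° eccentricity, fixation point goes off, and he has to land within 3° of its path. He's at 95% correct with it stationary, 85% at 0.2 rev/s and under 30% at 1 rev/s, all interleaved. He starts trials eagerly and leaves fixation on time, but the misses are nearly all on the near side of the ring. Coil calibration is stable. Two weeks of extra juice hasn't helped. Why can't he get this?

Most likely the fast target is making his saccades fall short of your window. At 12°, 1 rev/s is 75°/s, against 15°/s at 0.2 rev/s. In people, saccades to a revolving target shorten as speed rises, even when attention can still follow it. At 75°/s they cover roughly two thirds of the radius, or 8°, and you require 9°. His numbers may differ, so measure his own curve. Eager starts and good slow trials argue against poor motivation. I would consider these causes, in order.

1. Fast motion is shortening his saccades. The reason is uncertain, but it seems to involve saccade programming, so he may know quite well where the target is. Simple lag would leave him on the path, and extrapolating along the tangent would put him outside it. Normal undershoot already uses about 1° of your 3° allowance. Start at 0.25 rev/s (about 20°/s) and add 0.1 whenever he exceeds 75% correct, relaxing the inner boundary to about 6° eccentricity.

2. He has settled for the easy trials. With equal proportions he still earns reward on about two thirds of attempts, so a token saccade on fast ones costs little. Use short blocks at an achievable speed, and scale reward with accuracy.

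3. The scoring catches him too early. Fast targets can evoke curved or two-step movements that reach the ring after your check. If so, score at true saccade offset, and allow about 200 ms for a correction during training.

To separate these, overlay raw traces with the scoring time marked, then run one session at 0, 0.2, 0.4, 0.6, 0.8 and 1 rev/s, rewarding generously and keeping the short saccades. Amplitude shrinking smoothly with speed favours the first cause. A mixture of accurate and stereotyped short saccades favours the second, and reaching the ring after being scored wrong identifies the third.

I would pause the current 1 rev/s condition, since he is mostly rehearsing failure. If the undershoot survives a week or two of shaping, as it may well, cap the speed where his amplitudes still average about 85% of the radius, or keep the wider window and treat it as a result. A smaller ring may allow more revolutions per second, since linear speed seems to matter most. A tight window selects his longest saccades and biases your data. Check Monkey 1 for a smaller version of the same effect.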